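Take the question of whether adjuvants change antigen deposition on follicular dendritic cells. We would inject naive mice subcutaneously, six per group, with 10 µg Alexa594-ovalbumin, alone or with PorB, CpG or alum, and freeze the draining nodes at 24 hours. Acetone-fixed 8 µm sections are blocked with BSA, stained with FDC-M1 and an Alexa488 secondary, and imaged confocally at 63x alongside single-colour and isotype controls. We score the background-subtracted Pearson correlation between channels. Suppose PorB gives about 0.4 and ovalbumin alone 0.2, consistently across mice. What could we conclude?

We could conclude that PorB increases the association of ovalbumin with the follicular dendritic cell (FDC) network at 24 hours, consistent with greater deposition. The difference holds across mice, the controls cover bleed-through and nonspecific staining, and every group is processed alike.

We might wonder whether conventional dendritic cells carrying ovalbumin are being scored as FDCs, particularly as an adjuvant can draw more of them into the node. For that to explain the result, many would have to enter the follicles and share pixels with FDC-M1 staining. However, they settle mainly in the T cell zone and interfollicular regions, whereas FDCs lie within B cell follicles. Confocal imaging at 63x also samples a slice roughly a micrometre thick, so antigen inside a neighbouring cell is largely resolved from FDC processes. Occasional contacts are very unlikely to raise the correlation from 0.2 to 0.4.

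Because Pearson's coefficient measures how closely two patterns match, we would report increased colocalisation with FDCs, without calling it a doubling of deposited antigen.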